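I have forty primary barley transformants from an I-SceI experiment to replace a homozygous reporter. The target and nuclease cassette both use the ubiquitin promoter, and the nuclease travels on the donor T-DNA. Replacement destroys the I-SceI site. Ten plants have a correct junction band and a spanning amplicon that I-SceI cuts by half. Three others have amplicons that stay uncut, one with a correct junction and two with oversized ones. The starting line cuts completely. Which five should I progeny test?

The usual choice is half-cut plants with correct junctions, but your donor can recombine using its own ubiquitin promoter and carry that junction elsewhere. Half cutting may reflect mere end joining or changes that miss the germline.

Take all three uncut plants first, then two half-cut ones. Losing both sites probably marks the strong, early cutting that yields heritable replacement, and an oversized junction can be real targeting with end joining on one side. Support for this ranking is thin, so confirm it in about twelve selfed offspring per plant.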